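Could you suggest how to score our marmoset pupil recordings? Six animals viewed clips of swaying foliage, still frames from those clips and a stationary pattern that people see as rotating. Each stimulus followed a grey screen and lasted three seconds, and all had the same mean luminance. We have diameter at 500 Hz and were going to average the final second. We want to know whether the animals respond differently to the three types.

Average baseline-corrected diameter over all three seconds, and also fit diameter = a + b × time over roughly 400-650 ms, comparing slopes within animals. Human pupils can distinguish luminance-matched categories by about 350-500 ms, briefly constricting to motion illusions. Your final second would miss such a dip and could show its recovery as dilation. Those timings rest on limited human evidence, so locate the divergence in pilot marmoset traces first. Before attributing a dip to perception, add a non-illusory pattern matched in luminance, colour, shapes, contrast and spatial frequency.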